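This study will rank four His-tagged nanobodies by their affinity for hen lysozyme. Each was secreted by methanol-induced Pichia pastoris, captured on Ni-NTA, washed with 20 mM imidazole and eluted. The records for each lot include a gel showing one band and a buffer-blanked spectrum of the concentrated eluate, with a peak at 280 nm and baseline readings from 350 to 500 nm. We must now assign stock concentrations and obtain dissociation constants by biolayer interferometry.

The lots will be used without further purification. Proteins secreted by Pichia after methanol induction can retain a yellow pigment that gels miss and that salt and imidazole fail to remove. It appears as a broad absorbance peak near 400 nm and would justify washing the resin-bound protein with the detergent LDAO. These concentrated eluates read at baseline throughout that region, so the wash is unnecessary.

Each stock will be exchanged into assay buffer and read against that buffer. Molar concentration will be calculated as A280 divided by the product of the molar extinction coefficient and the path length.

Lysozyme will be immobilized at low density and exposed to a dilution series of each nanobody spanning its expected dissociation constant. After subtracting reference sensor and buffer traces, we will fit each series globally to a 1:1 model, inspect the residuals and calculate KD = koff/kon. Rankings will rest on independently prepared series, and candidates that cannot be distinguished within their uncertainty will be reported as tied.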